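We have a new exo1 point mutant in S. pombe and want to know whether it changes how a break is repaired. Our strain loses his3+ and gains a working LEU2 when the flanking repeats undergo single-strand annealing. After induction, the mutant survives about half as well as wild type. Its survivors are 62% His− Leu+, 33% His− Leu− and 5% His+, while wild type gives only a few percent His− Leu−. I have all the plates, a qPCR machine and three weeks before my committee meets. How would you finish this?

Sequence the reporter in your His− Leu− colonies before you attach a pathway to them. They are conventionally counted as end joining, but a colony can complete single-strand annealing (SSA) and still not grow on a leucine-free replica. A third of your mutant survivors could therefore be misfiled, however reproducible the plating is.

In the first week, enter that class as unassigned and pick about 20 per strain from the nonselective plates. Amplify and sequence the junctions, using the parental strain and Leu+ survivors as controls. A full LEU2 that has lost the DNA between the repeats is an SSA product. Accept end joining only where the read shows that junction, and keep clones that won't amplify as unresolved. Restreak verified SSA clones without leucine for a longer incubation, since recovery would point to a growth lag or reversible silencing.

Then work out f, the SSA fraction of the tested double negatives, with a binomial interval for each strain. The mutant's SSA among survivors is 0.62 + 0.33f before correction for the background in uninduced cultures. Twenty clones can easily miss a pathway that makes up a twentieth of the class, so add more if that would matter to you.

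In the second week, collect DNA from both strains before induction and at several times up to 24 hours. Measure cutting with primers spanning the break site, referenced to an uncut locus. Measure product with primers spanning the rebuilt junction, expressed relative to each strain's own final value. Plot these together, because a mutant that cuts late can make product late even after that scaling.

In the third week, prepare separate panels for survival, kinetics and junctions. If the junctions are normal and the product lags, your lower survival fits inefficient or delayed SSA and gives no reason to claim more end joining. If the double negatives do carry end-joining junctions, the plate counts stand. Few strains have been checked this way, so either result is possible.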